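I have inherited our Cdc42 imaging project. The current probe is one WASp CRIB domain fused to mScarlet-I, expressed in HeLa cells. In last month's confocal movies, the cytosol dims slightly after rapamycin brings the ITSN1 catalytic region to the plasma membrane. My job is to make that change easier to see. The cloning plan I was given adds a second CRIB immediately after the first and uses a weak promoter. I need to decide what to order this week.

The two CRIBs would be touching, and that worries me. Back-to-back WASp domains sit on the plasma membrane before stimulation, even with a weak promoter. I would start with a rim I could not equate with Cdc42 activity, and probably less room for a response. Amplified phosphoinositide binding might explain it, but that is untested, and the evidence for the rim is qualitative and limited to one construct.

I will order CRIB–mScarlet-I–CRIB and dimericTomato–CRIB instead. Both supply two binding domains while partly preventing the resting localization. Our existing probe will be the reference.

First I will image unstimulated, dimly expressing cells beside free fluorescent protein and drop any design with a strong rim. Then I will add rapamycin, record for five minutes and calculate 100 × (1 − after/before) from background-corrected cytosolic intensities. I expect the sandwich to improve things modestly and the dimer to roughly double the depletion.

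Before adopting either, I need a rising membrane-to-cytosol ratio, a membrane marker to exclude shape changes, and specificity checks against Rac and Rho.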